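Rising activity in a trained mouse's dentate gyrus is easily read as learning. Yet a slow calcium indicator, strongly expressed to report firing in this brain region, itself makes the neurons more excitable, and can even cause seizures.

Likewise, mouse egg cells given extra chromosomes can stall during fluorescence filming more often than filmed controls. The chromosomes get the blame, but the defect may depend on imaging, possibly through light damage to the extra labelled material.

In both, the tool helps produce the finding.

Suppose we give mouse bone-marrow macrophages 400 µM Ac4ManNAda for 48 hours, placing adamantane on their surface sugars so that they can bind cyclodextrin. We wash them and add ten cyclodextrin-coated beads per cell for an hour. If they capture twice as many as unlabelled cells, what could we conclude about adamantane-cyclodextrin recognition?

Here too, living cells have prolonged contact with something assumed to be passive. Any response to it enters the result under another name.

| Case | Tool | Credited cause | Alternative |
|---|---|---|---|
| Neurons | Indicator | Learning | Induced excitability |
| Eggs | Filming | Chromosomes | Imaging sensitivity |
| Macrophages | Tag | Recognition | Activation |

The doubling could therefore overstate recognition. In RAW 264.7 macrophages, this labelling alone raises the adhesion protein CD11b, and lifts the activation marker CD86 and F-actin about as much as lipopolysaccharide does, without inducing nitric oxide. Soluble adamantanes partly reproduce this, while the parent sugar ManNAc does not.

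For marrow cells, this is a suspicion to test. Measure those markers without cyclodextrin after vehicle, full reagent, free tag (amantadine, up to 800 µM) or ManNAc (2 mM). Then estimate recognition within one labelled batch, as capture of coated beads minus capture of plain ones.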